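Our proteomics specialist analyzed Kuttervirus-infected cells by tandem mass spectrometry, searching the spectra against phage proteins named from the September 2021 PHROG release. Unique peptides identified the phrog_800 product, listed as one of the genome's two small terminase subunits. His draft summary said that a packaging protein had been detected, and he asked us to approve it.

The peptides show that the protein is present, but its name was borrowed from a family that is probably mislabelled. Three clues outweigh even the strongest family score: another small subunit already adjoins the large one, this gene lies far off among nucleotide metabolism genes, and its product matches deoxynucleoside kinase structures. He should verify these points with his genome map and a structure search covering most of the protein. If they hold, he should report a putative deoxynucleoside kinase, noting the superseded label, its release and his evidence. Showing activity would take an enzyme assay.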